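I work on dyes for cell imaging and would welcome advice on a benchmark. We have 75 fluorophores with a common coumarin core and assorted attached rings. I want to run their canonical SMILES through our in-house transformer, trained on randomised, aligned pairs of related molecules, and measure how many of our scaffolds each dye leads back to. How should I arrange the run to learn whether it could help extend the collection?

Recovery figures come from a model reading one particular spelling of a molecule and writing others token by token, so they can depend on that spelling. ANNalog recovers roughly two to four times as many orexin-2 antagonist scaffolds from core-first strings as from canonical ones. Your model and chemistry differ, so check whether canonical strings undersell yours too.

Take three dozen dyes and match the coumarin core. Generate alternative strings using RDKit's RenumberAtoms with shuffled orders and canonical=False. Use _smilesAtomOutputOrder to pick one that opens with the core and one that places it late.

Run four conditions: canonical, core-late, core-first, and core-first with the opening core tokens imposed on the decoder, leaving substitution sites free. Give each 5,000 multinomial samples per dye.

Compare core retention and average recall, meaning distinct known Bemis–Murcko scaffolds found divided by those known, with the seed's own excluded throughout. If core-late equals core-first, randomisation is enough without forcing.

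Benchmark the full collection with the winning condition, even if that is canonical.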